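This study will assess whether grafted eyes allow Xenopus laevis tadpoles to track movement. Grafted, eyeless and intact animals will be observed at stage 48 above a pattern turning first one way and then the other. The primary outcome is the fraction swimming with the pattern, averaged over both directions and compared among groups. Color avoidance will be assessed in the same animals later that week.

The primary analysis will use sessions preceded by 24 hours in clean medium without food, applied equally to all groups. Satiated tadpoles are often immobile and therefore unscorable. Retaining them as nonfollowers biases estimated vision downward, and excluding them reduces the sample, so inactivity must be limited before data collection. Immobile counts will accompany each estimate.

Because the fasting interval has not been formally validated, a pilot will confirm health and adequate swimming. Feeding will restart immediately after scoring. Food before and during sessions is reserved for avoidance training, where hunger prevents learning.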